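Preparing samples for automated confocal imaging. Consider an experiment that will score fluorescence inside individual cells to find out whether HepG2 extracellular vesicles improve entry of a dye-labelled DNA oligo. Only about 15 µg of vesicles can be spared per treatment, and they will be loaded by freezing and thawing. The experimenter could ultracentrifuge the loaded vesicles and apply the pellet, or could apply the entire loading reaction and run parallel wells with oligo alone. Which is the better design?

The second design is better. The pellet promises cleaner images, but at this scale one ultracentrifugation strips loaded HepG2 preparations of almost all the oligo signal detectable on capture beads. Poor vesicle recovery is one possible reason, and detachment of weakly bound oligo is another. The loss occurs before the sample reaches the cells, so using a microscope does not avoid it. Dark images would leave the delivery question unanswered.

The following procedure adapts a flow cytometry recipe for mesenchymal stem cell vesicles and HEK293 cells.

1. Isolate the vesicles as usual. Ultracentrifugation is suitable at this stage.
2. Bring 15 µg of vesicles and 1 nmol of oligo together in 20 µL of DMEM.
3. Freeze in liquid nitrogen, hold at −80 °C for 10 minutes, thaw at 25 °C, and shake at 700 rpm for 10 minutes. Complete three rounds.
4. Pipette the entire reaction onto 100,000 cells, with a final volume of 250 µL.
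5. Set up comparison wells with 1 nmol of oligo alone in 250 µL, so that both treatments contain 4 µM.
6. Incubate for 4 or 8 hours, then wash and fix.
7. Image all wells with identical settings, and compare fluorescence per cell across independent preparations.

The comparison wells make the experiment interpretable. Free oligo remains in the reaction and contributes to cell fluorescence, so only the excess over oligo alone can be credited to adding vesicles. That excess may be slight. With stem cell vesicles it is small and appears mainly at 50 µg.

A laboratory that wants purified material should first compare spun and unspun portions on unsaturated capture beads, reading both the oligo and a marker such as CD63 beside an oligo-only control. Without evidence that the signal survives, it should image cells given the full reaction against cells given the same concentration of free oligo.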